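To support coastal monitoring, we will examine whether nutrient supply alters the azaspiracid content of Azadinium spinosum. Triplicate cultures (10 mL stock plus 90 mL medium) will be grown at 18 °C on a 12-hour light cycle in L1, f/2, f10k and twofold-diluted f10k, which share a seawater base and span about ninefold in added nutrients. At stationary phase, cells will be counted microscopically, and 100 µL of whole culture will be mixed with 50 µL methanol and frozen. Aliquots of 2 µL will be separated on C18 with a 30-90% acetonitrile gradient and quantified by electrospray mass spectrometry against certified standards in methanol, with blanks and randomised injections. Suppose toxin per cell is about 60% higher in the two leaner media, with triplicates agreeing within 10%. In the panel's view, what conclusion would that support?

My first thought is that the samples contain seawater while the standards are in methanol, so ionisation could differ. For the comparison, though, only a difference between media matters. All share roughly 35 grams of salt per litre, whereas the added nutrients amount to around a tenth of a gram at most. Salts and most additives leave C18 well before azaspiracids, and only 2 µL is injected. To explain the result, the richer media would need nearly 40% more signal loss, which I find unlikely from those additions or such a small amount of biomass. Any common suppression would affect absolute values but largely cancel in the ratio.

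I also notice that whole culture includes dissolved toxin. Release from dead cells could inflate the figure per counted cell, but azaspiracids are generally mostly cell-associated, so that would require substantial, unequal lysis, which I would not expect around the onset of stationary phase.

I would conclude that the leaner media give about 60% more azaspiracid per cell at stationary phase, measured as total culture toxin divided by cell count. That supports an effect of nutrient supply, without identifying the nutrient or showing faster synthesis, since toxin can accumulate as division slows.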